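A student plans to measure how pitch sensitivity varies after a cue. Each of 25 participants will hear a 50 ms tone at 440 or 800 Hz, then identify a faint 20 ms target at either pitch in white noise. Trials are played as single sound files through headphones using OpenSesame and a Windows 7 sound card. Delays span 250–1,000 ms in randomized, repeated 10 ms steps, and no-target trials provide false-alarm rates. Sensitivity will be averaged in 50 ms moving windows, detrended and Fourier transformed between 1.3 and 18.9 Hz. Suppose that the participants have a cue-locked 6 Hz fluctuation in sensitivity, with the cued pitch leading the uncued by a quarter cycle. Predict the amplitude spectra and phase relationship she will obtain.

Let's follow one trial from the listener's side. We hear the cue, wait in noise, and receive a faint target at an unpredictable moment. By 250 ms, forward masking from the cue has essentially gone. Growing expectation may produce a slow drift, which detrending largely removes. The target occupies only about an eighth of the 167 ms cycle, so it samples the rhythm with little blurring.

Could the computer deliver it at the wrong phase? A quarter cycle is about 42 ms, and Windows playback delays can reach tens of milliseconds. However, cue and target are in one sound file, so a late start moves both together. Their separation depends on the sound card's sample clock, whose error over a second is well under a millisecond. The interval that the listener experiences is therefore the programmed one.

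Next we pass that rhythm through the analysis. A 50 ms moving average retains roughly 86% of the amplitude at 6 Hz and treats both pitches alike, preserving their phase difference. It strongly suppresses frequencies approaching 20 Hz, so the upper spectrum will be quiet. Our roughly 750 ms record contains four and a half cycles and gives a resolution of about 1.3 Hz. Without zero padding, 6 Hz falls between bins near 5.3 and 6.6 Hz and is shared between them. This leakage can move the relative phase by several degrees, far short of erasing or reversing a quarter cycle.

We therefore expect both amplitude spectra to show a broad peak around 6 Hz, slightly reduced by smoothing, with similar heights if the underlying modulations are equal. Compared at the same frequency bin, the cued pitch should lead the uncued by about 90 degrees, or roughly 42 ms.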